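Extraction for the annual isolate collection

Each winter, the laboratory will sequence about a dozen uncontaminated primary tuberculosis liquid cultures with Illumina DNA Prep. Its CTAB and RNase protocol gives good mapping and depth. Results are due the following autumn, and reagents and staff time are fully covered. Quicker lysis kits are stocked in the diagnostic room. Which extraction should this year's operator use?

Use the existing CTAB protocol. Extraction choice becomes a problem when a laboratory changes method to save time or money and judges the replacement by yield. Xpert buffer extracts, for example, fail library preparation even with abundant DNA, and a PCR band doesn't guarantee that an extract will map well. Any replacement therefore needs a sequencing comparison on split cultures. Here the method already works, the deadline is months away and costs are covered.

1. Inactivate the cultures by the approved procedure, so they can be handled safely.
2. Extract with CTAB and RNase as written, including the overnight steps, which fit easily into the schedule.
3. Prepare libraries as usual, since their input is unchanged.
4. Review mapping and depth as in any run, because these show whether each genome is usable.

GenoLyse with ethanol precipitation and bead clean-up maps about as well as CTAB on the limited evidence available, so it would mainly save time that this project doesn't need. No comparison is required. Proceed with CTAB.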